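A binding protein's melting temperature can stay put even when it is flooded with its true ligand, which ought to stabilise it. It probably still holds ligand from the cells that made it. Repeated dialysis can uncover the response.

Likewise, a protein-making system assembled from purified parts can retain a kinase's activity when that kinase is omitted, because other ingredients carry it as an impurity. Each ingredient needs assaying. In both cases, the supposed blank may have a supply of its own.

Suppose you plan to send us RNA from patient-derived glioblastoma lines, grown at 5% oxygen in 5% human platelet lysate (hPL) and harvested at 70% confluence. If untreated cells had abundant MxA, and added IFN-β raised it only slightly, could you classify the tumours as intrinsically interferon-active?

That inference credits the sample with everything seen in the control, although background input also lifts controls and shrinks responses. Your cells correspond to the preloaded protein, and hPL to the impure ingredient, so you could mistake a culture effect for tumour biology.

hPL can turn on IRF3, IFN-β and MxA in glioblastoma cells, and halving it to 2.5% leaves signalling active. Before submitting, adapt cells to 10% fetal bovine serum (FBS), initially for two or three passages. Send three independent untreated cultures per medium, and express all values against FBS. If MxA stays high in FBS, extend adaptation or test stock never grown in hPL before calling it intrinsic.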